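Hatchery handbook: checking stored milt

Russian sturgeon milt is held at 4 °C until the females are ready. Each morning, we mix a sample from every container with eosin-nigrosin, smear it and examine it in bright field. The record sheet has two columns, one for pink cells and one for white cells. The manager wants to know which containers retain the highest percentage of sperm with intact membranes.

Use eosin-nigrosin as usual. Plain eosin and Diff-Quik can swell Russian sturgeon sperm heads, which matters when shape or size is being recorded and is a reason to choose Spermac for that work. This sheet records only whether dye entered each cell, so there is no dimension to be biased.

1. Mix each container gently before sampling, because cells settle during storage.
2. Keep water off the tools, because it activates sperm and can damage their membranes.
3. Use the routine stain proportion and contact time, since prolonged exposure can increase dye uptake.
4. Spread a thin smear and dry it promptly, so that cells lie apart against the dark background.
5. Score at least 200 cells across several fields to limit sampling error. White heads have excluded eosin and count as intact, while pink heads count as damaged.
6. Calculate the percentage intact as 100 × white / (white + pink), so that different totals can be compared.

Rank the containers by this percentage and give the ranking to the manager.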